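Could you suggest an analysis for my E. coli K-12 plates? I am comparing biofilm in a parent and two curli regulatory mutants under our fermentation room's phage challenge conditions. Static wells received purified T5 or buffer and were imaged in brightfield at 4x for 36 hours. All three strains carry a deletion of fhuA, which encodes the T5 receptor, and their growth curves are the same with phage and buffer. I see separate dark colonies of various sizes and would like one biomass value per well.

You can use ordinary thresholding. The time to worry is when phage lyses much of a culture, because matrix-deficient survivors can then gather into large aggregates that pass for biofilm. That situation calls for calibration against an infected matrix-null strain. Your strains lack the receptor T5 needs, and their unchanged growth agrees with there being no infection. That source of false signal is therefore absent.

Correct uneven illumination, invert the images, subtract the background, and apply a light Gaussian blur. Choose a threshold that leaves medium-only wells empty while capturing faint colonies, then hold it fixed across strains and treatments. Median-filter the mask and sum the inverted intensity inside it to get your value for each well.

Look at outlines on some early and late frames to confirm that they follow colony edges. Keep the large colonies, since an upper size limit would discard growth you want to measure. Finally, compare each mutant with the parent at matched times, using independent cultures as replicates.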